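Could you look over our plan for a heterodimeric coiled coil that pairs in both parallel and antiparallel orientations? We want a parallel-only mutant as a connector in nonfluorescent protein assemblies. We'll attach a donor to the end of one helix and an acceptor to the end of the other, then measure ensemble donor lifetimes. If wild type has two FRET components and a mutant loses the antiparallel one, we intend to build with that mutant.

Use the lifetimes to shortlist mutants, then test your favorite without relying on fluorescence. In the Ruminococcus champanellensis dockerin–cohesin complex, a terminal acceptor label disfavors one orientation in a mutant. That orientation vanishes from single-molecule FRET yet dominates dye-free pulling, while labeled wild type still shows both. Such a bias is unproven for your coiled coil, but terminal dyes and a two-component control don't exclude it.

1. Choose one dye-independent readout. I'd start with NMR, using interhelix NOEs to assign the orientations.
2. Check that it detects antiparallel pairing in dye-free wild type. If it can't, change readouts.
3. Measure the mutant itself by that readout, both with its dyes and without them. This is the essential step, since it exposes surviving antiparallel pairs and separates the label's effect from differences between instruments.
4. Keep concentrations equal, and match the buffer and incubation time to your assembly conditions as closely as possible.

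Build with the mutant once its dye-free form lacks the antiparallel signal that wild type shows.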